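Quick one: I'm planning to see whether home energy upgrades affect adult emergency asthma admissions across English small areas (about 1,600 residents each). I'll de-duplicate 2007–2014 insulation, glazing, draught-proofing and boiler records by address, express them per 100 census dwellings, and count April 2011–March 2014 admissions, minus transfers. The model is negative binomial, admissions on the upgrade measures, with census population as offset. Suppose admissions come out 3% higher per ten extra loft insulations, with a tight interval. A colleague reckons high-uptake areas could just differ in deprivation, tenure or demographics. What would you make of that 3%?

Your offset handles population size, but nothing accounts for who lives there. Subsidised insulation in those years was partly targeted at low-income and older households, and asthma admissions can differ roughly twofold between deprived and affluent areas. Even a modest link between uptake and deprivation could therefore produce 3%, or hide a benefit. A tight interval only reflects having many areas and does nothing about that bias.

Refit with deprivation, age, sex, tenure, dwelling type and urbanicity, ideally adding pre-upgrade admission rates. Your colleague is right: for now, the 3% is a crude area-level association, and it can't tell you whether insulation worsens asthma.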